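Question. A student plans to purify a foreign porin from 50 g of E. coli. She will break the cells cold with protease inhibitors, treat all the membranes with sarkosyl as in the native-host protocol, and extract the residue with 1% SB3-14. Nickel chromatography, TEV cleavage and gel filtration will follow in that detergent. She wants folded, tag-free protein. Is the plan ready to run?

Model answer. Proteolysis is the usual concern, but cold handling and inhibitors address it. The weakness is that the whole batch depends on steps untested in combination. A treatment that suits one stage can obstruct the next, and a change of host can change the outcome.

Here sarkosyl could strand the porin in the pellet, giving a poor yield that she might blame on misfolding. This can happen in E. coli even when the native-host method works, although the evidence comes from one porin and the cause is unknown. SB3-14 can also inactivate TEV, leaving any recovered protein tagged.

The plan therefore needs a pilot. She should extract small portions with and without sarkosyl, using 1% SB3-14 and 5% Elugent, and blot equivalent amounts of every fraction, including the sarkosyl wash. She should also test cleavage in both detergents. If pretreatment spoils recovery, she should extract total membranes directly, starting with 5% Elugent overnight at 4 °C and diluting fourfold before nickel binding.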